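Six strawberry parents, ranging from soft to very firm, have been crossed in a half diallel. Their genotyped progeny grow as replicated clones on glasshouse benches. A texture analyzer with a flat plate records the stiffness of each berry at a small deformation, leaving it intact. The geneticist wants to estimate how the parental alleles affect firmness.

Start from what resists the plate. Plausibly, skin and flesh share the load, while diameter and water status alter the response. One stiffness value cannot distinguish strong skin over soft flesh from fragile skin over firmer flesh. Alleles that trade one for the other would be hidden, and fluctuating turgor would add residual variance.

Heritability is H² = Vg/(Vg + Ve/r), with genotypic variance Vg, residual variance Ve and r replicates. Hidden effects lower Vg and fluctuations raise Ve, so H² can be poor however precise the sensor.

Two tissues therefore call for two observations. Once the plate has finished, have assessors who trained together give each fresh berry nine-point scores for skin, by rubbing, and flesh, by squeezing. Estimate genotype means for each, adjusting for random assessor and harvest date effects.

Such scores can carry much more genetic information, although this explanation is untested and analyzers may differ. Check by comparing H² and held-out genomic prediction across about 100 random 80:20 partitions. Estimate allele effects from both scores unless stiffness performs at least as well.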